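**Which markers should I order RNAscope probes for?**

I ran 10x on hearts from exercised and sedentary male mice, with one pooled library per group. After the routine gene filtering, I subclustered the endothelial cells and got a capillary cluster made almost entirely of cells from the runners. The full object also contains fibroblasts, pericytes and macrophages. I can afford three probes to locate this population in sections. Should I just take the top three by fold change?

**Best answer**

Check the cluster before ordering, because its top markers may simply identify the runners' library. In mouse data, Cmss1 and Cdk8 sometimes go up throughout one library, and routine filters let them through.

Return to the full object and calculate exercised versus sedentary fold changes separately for endothelium, fibroblasts, pericytes and macrophages. Note everything that moves over twofold in the same direction everywhere. Exercise has systemic effects, so spare genes that form a recognizable pathway. A few unconnected genes are more likely technical.

Strike those from the endothelial variable features, together with Cmss1, Cdk8, Gm42418, Malat1 and your routine list, using your reference's symbols. Keep the counts. Redo scaling, PCA and clustering, then compare loadings, markers and library makeup with your first attempt.

If the cluster dissolves, save your money. If it survives with coherent markers, choose three specific ones that are not suspects. These genes are known from observation only and may be harmless in your run. Either way, stain several new mice per group, since your libraries are unreplicated.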